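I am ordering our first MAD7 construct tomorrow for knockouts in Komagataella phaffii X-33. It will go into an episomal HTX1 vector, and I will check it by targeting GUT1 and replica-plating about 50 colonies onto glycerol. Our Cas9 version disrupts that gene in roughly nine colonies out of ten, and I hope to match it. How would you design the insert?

Most people would copy the Cas9 recipe of human codons plus an SV40 nuclear localization signal, but that usually leaves MAD7 barely editing. Instead, end full-length MAD7 with the host's Set7 signal, in frame, followed by the stop codon. Pair it with the exact human-optimized sequence already validated with Set7, and forbid vendor reoptimization, because synonymous versions differ severalfold. If that sequence is unavailable, compare several. Matching your Cas9 rate is a best case, and the evidence is limited, so confirm the pair with your glycerol plates and some sequencing.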